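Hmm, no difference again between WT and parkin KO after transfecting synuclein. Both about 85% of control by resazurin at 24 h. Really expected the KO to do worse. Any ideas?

My best bet is that parkin isn't being called on under these conditions. It is largely inactive until mitochondria are damaged, and 24 h of synuclein is a mild insult, especially for cells living on high glucose. The null could also be real, since parkin loss often fails to worsen synuclein toxicity.

The next possibility is that the assay is hiding a difference. Resazurin averages over transfected and untransfected cells, and a 15% drop could come from transfection alone. Check your efficiency, include a GFP control with matched DNA and reagent, and normalise both constructs to each line's own reagent-only wells. Cells with impaired protein quality control can suffer from overexpression itself, so if your control construct hurts only the KO, dividing by it would hide the difference. If GFP is harmless in both lines, it is fine as the denominator. If fewer than half the cells express, use lentivirus or score death in the expressing cells by flow.

Also check that your WT has parkin to lose. HeLa has essentially none, and several other lines have very little. A blot of both lines for parkin and synuclein is the quickest first step. If parkin is undetectable in WT, compare stable parkin expression with empty vector instead.

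For the next run, adapt both lines for several days to glucose-free medium with 10 mM galactose and dialysed serum, which makes them depend on their mitochondria. Run glucose alongside, and read at 48 and 72 h with Hoechst and PI to separate death from slower growth. In spare glucose wells, give 10 µM CCCP for 2 to 4 h and blot for MFN2, which should be ubiquitinated and lost more strongly in WT if parkin is working.

If parkin is active, synuclein is well expressed and the lines still match, try a rotenone titration of roughly 5 to 100 nM, with and without synuclein. If that shows no extra synuclein sensitivity in the KO either, I'd accept that parkin doesn't protect in this model, and move to differentiated neurons if the question is central.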